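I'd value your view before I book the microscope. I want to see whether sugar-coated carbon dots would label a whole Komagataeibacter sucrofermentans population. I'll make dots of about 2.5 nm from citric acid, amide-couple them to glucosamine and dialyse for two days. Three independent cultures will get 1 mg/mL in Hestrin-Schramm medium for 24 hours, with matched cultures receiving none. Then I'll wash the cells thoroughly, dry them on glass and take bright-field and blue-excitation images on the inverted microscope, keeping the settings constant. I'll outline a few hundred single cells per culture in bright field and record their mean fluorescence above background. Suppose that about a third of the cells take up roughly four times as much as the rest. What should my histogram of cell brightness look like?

Subtracting the glass background leaves each cell's own fluorescence, so that contribution won't cancel in your bright-to-dim ratio. If autofluorescence is one unit and dots add two or eight, you will see three and nine. Citric acid dots often excite best in the near ultraviolet, so check one slide with your blue filter first. The groups would merge only if the dot signal were small compared with the variation among untreated cells.

Washing could also remove dots unevenly, but cells in one suspension experience the same washes. To create or erase your pattern, losses would have to differ severalfold between subsets. Modest variation, which broadens the peaks, is much likelier. Drying should likewise affect both groups similarly if you avoid clumps and the drop's edge.

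I would expect two humps, with about two thirds of the cells in the dimmer one and a third in a broader, brighter one. Their positions should differ by somewhat less than fourfold, approaching fourfold once you subtract the untreated cells' mean. On a logarithmic axis, that is up to 0.6 log units, comfortably resolved with a few hundred cells if scatter within each group is roughly 30%. I'd book the microscope.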